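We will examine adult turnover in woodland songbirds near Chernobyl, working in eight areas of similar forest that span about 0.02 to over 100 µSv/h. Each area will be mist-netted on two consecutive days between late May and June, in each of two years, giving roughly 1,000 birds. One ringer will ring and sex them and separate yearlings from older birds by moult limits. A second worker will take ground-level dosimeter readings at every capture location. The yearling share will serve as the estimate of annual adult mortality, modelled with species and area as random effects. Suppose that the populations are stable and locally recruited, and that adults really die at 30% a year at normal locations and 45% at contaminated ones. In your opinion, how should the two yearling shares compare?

The yearling share should be clearly higher at contaminated locations, at roughly 45% against 30% at normal ones.

In a stable, locally recruited population, each adult that dies is replaced by a bird entering its first breeding season. The fraction of yearlings among adults therefore equals annual adult mortality. Netting from late May into June samples the breeding population, and moult limits allow last year's young to be separated from older birds.

One might ask whether the nets sample the two ages equally, since yearlings may be less wary or range more widely. Such a bias would affect the absolute percentages, but it would apply at both radiation levels. Suppose, as a rough illustration, that yearlings were one and a half times as catchable. The shares would become about 39% and 55%, leaving a gap of 16 points and exactly the same odds ratio, about 1.9. To erase the contrast, the relative catchability of yearlings would have to be nearly twice as high at normal locations as at contaminated ones. Nothing here suggests that. The forest, season and netting schedule are similar throughout, two-day sessions give little opportunity to learn net avoidance, and a single ringer applies the same ageing criteria everywhere.

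The sample is also reasonable for an effect of this size. With about 500 birds in each category, the binomial standard error of the difference would be roughly 3 percentage points. Variation among the eight areas will widen that, as the area random effect appropriately allows, while the species term accounts for differing baseline turnover. Dosimetry at each capture location adds information on exposure within areas.

The design should thus recover an excess of about 15 percentage points in yearlings at contaminated locations, correctly reflecting the higher adult mortality there.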